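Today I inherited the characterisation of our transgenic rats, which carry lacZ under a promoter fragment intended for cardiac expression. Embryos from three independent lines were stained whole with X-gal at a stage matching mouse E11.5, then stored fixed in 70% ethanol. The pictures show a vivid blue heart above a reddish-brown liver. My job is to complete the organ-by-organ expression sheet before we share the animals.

I cannot fill in the liver row from these pictures. In comparable mouse embryos, liver stain can escape notice even when the pattern seems obvious, probably because of the organ's colour and location under the heart. I don't know how often that happens in rats, but the anatomy is similar, so I will section all three lines.

Xylene could strip out the very stain I am seeking, so I will exclude it throughout. The baths, at 20 minutes apiece, will be 80% and 95% ethanol, absolute ethanol three times, and then 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol.

I will cut both organs at 5 µm, viewing some sections without counterstain and their neighbours with haematoxylin and eosin. A positive needs blue within liver cells, erythroblasts included, on two or more sections, with none in a nontransgenic control. A negative is only credible if the heart has kept its colour.

The sheet will show positive/scorable counts by line and examination method. Until then, its liver entry is "not detected in whole mount".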